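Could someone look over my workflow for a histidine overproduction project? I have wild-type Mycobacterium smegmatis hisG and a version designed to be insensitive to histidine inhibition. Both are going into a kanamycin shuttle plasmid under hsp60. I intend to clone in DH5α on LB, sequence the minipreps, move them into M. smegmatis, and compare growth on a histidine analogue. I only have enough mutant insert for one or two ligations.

Save most of that mutant ligation for direct electroporation into M. smegmatis. Your promoter also runs in E. coli, so DH5α would have to tolerate a deregulated biosynthetic enzyme. Feedback-resistant mycobacterial trpE under hsp60 can fail completely there although its wild type clones, probably through toxicity. Rich medium and a missing partner subunit cannot be counted on to prevent that, and picking extra colonies is unlikely to help.

Have competent mycobacteria ready, dephosphorylate the vector, ligate, and desalt into water. Start with 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Expect few transformants, so plate all the recovered cells on 25 µg/mL kanamycin and wait three to five days. Screen with one vector primer and one insert primer to avoid detecting chromosomal hisG. Sequence the promoter and full gene from PCR products, keeping the plasmid out of E. coli.

The trpE evidence is thin, and HisG may behave differently. You can find out by giving DH5α a small aliquot of both ligations. If only the wild type comes back, suspect selection against your mutant.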